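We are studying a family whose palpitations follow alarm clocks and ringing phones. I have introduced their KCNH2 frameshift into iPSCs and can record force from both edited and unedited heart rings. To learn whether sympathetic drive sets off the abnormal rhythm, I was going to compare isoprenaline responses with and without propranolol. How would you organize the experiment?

Put the frameshift in the nerves as well, because it may make them hyperexcitable. Isoprenaline can smooth a mutant rhythm that nerve stimulation would upset, even under propranolol.

Let edited sympathetic organoids fuse with edited rings for six weeks. Include fully unedited tissues, and unedited muscle with edited neurons to test whether the nerves suffice. With 100 nM atropine present, deliver 30 µM nicotine while recording. Compare interbeat interval standard deviation during the opening 30 seconds with baseline and between groups. Few variants have been examined, so run 1 µM isoprenaline separately to see whether yours shows this contrast.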